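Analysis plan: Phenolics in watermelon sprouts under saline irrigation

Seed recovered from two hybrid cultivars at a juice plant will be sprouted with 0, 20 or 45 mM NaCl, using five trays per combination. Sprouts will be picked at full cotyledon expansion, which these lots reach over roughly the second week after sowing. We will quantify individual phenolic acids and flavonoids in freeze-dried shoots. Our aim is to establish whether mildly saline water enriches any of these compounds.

Each tray's early and late picks will remain separate samples, and cohort will be a factor in the analysis. Sprouts that reach one stage a week apart can differ in composition more than salt treatments do, and a compound may respond in only one group. Combining picks would dilute such responses, and could create false ones if salt moves more sprouts into the late group.

A preliminary germination of about 200 seeds per lot will fix the two windows. We will pick daily, then count, freeze-dry and weigh each tray's cohorts individually.

For every compound and class, the model will contain salt, cohort, cultivar and all interactions, plus a random tray effect. Our primary comparisons will be salt against control within cohort and cultivar, reported with cohort shares. Total phenolics will be secondary, because opposing changes can cancel.

Cohort effects will not be attributed to germination speed, since exposure time and possibly genotype also differ. The supporting evidence is narrow and concerns melon, so we will assume no direction and estimate the pattern in each watermelon lot.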